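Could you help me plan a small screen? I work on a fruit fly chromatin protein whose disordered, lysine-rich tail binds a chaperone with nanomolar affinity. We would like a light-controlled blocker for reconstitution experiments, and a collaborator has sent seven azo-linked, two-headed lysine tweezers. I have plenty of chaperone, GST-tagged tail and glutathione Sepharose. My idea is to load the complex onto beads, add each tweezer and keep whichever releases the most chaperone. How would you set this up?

I would change two things. First, leave out the beads, because these compounds can bind glutathione Sepharose and your screen could reward whichever one avoids it. Second, let the tweezer reach the tail before the chaperone does, since a tight complex may resist displacement.

Have the tail made as a Cy5 peptide. Incubate it at 50 nM with solvent or 20 µM tweezer, running separate samples after 520 nm and 365 nm irradiation. Keep incubation times equal. Then follow fluorescence anisotropy as you add chaperone from a stock containing matching peptide and tweezer.

Fit each curve with the quadratic binding equation and calculate apparent KD with tweezer divided by KD with solvent. Take forward the biggest shift that repeats. Extend any unsaturated titrations, and call candidates equal if their confidence intervals cannot separate them. Monitor brightness, free dye and aggregation to catch artefacts.

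Experience with this approach is narrow, so confirm with whole protein. A pull-down will do if bait-free beads neither stay yellow nor retain extra chaperone with your compound.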